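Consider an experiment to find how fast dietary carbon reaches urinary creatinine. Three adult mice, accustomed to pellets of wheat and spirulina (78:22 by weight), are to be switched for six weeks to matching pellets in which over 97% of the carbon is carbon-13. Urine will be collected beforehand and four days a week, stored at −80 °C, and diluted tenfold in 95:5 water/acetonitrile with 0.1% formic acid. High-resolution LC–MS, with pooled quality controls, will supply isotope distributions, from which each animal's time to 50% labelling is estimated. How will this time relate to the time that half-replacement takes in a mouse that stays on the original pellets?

Creatinine forms by spontaneous cyclisation of creatine and phosphocreatine, most of which sit in muscle. Its four carbons come from glycine, the amidino group of arginine and the methyl group of methionine. After the diet changes, carbon-13 enters these precursors, then newly made creatine, and gradually replaces the large existing pool. LC–MS follows this as a shift from unlabelled creatinine towards forms one to four mass units heavier. Their weighted average, corrected for natural abundance and dietary enrichment, gives the fraction of carbon replaced.

The method assumes that the body handles both isotopes alike. With so much of each animal's carbon being replaced, one might wonder whether the mice will become ill and show abnormal turnover, as they would on large amounts of heavy water. That would require substantial changes in reaction rates. Deuterium doubles the mass of hydrogen and can slow bond cleavage severalfold, and heavy water also changes the solvent itself. Carbon-13 is only about 8% heavier than carbon-12, and typically slows a step that makes or breaks a bond to carbon by a few percent at most. The effect on whole pathways is generally smaller still, and well within what metabolic regulation absorbs every day. There is therefore no reason to expect illness or an appreciable change in creatine turnover. The pellets also match the accustomed diet, so the switch should leave food intake and amino acid supply much as they were.

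The measured time to 50% labelling will be essentially the same as the half-replacement time in a mouse that stays on the original pellets. Any isotope effect should be smaller than the ordinary variation among the three animals.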